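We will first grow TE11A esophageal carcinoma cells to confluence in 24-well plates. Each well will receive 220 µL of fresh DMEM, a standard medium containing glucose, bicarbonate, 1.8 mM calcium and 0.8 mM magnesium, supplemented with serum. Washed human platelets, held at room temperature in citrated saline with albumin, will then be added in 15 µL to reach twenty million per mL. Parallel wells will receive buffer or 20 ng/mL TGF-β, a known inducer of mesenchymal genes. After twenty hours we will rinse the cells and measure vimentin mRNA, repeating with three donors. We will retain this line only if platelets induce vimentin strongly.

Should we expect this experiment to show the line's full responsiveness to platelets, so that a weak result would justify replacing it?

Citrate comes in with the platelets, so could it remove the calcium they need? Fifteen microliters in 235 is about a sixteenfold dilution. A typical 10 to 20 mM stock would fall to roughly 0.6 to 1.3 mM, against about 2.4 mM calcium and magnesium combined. So there will be no shortage, but could there be too much? These platelets go from a buffer chosen to suppress activation into a medium that permits it, and all three donors' platelets will undergo the same change. I could argue that earlier activation delivers more signal or that it spends the signal before contact. Reasoning won't choose between those.

It took an experiment to show that the calcium can dampen vimentin induction. About 2 mM EGTA in DMEM tends to increase the response, whereas going beyond 3 mM can almost eliminate it. Early activation is the likely explanation rather than a demonstrated one, and the effect has not been widely tested.

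So no, I wouldn't replace the line on a weak result from this design. I would compare no EGTA with several doses bracketing 2 mM, each added right before the platelets, and use a dose only if the monolayer, baseline vimentin and TGF-β response stay intact. I'm moderately confident this will reveal stronger induction, and I would make the decision on those wells.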